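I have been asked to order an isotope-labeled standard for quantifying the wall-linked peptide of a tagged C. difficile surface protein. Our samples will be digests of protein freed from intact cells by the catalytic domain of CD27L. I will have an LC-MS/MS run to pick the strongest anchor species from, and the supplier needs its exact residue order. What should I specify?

Ordinarily I would match the precursor to an amidase product, but that could buy me the wrong isomer. Stems released this way begin at D-Glu, and the main one, with Ala last, adds 372.164 Da, exactly like an untrimmed tripeptide. That is established for one overexpressed, tagged protein in one strain, so I will search both forms and check our fragments.

Loss of Glu (129.043 Da) with Ala retained, plus an 89.05 Da loss, means I specify Glu first. Losses of 71.037 or 200.080 Da instead would indicate L-Ala first. Without concordant, stem-specific ions, I will hold the purchase.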